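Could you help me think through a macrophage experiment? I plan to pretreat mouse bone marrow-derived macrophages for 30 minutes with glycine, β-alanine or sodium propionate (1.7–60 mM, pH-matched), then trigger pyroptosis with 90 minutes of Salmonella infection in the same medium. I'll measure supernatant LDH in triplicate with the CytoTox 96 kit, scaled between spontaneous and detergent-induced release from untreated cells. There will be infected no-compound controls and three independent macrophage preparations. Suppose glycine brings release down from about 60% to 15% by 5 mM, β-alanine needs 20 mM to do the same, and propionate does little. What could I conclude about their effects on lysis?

A lower LDH signal could mean either that fewer cells burst or that released enzyme was detected less well. The compounds remain in the supernatant and your detergent reference lacks them, so any interference would go uncorrected. To explain a fall from 60% to 15%, however, 5 mM glycine would have to remove about three quarters of the signal. Glycine is a common buffer in LDH assays at much higher concentrations, and neither it nor β-alanine is an effective inhibitor of the enzyme or the tetrazolium reaction. With pH matched, that explanation is very unlikely. Adding each compound to untreated lysate would confirm this cheaply.

Osmotic protection also fits poorly. Glycine at 5 mM adds under 2% to the medium's osmolarity, whereas 60 mM sodium propionate adds roughly 120 mOsm and does little. These molecules are also small enough to pass through gasdermin pores.

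Because the compounds are present during infection, they could in principle weaken the bacterial trigger. That would require a large loss of invasion or inflammasome activation, which is unlikely with brief exposure to these amino acid concentrations. Propionate is the one known to repress Salmonella invasion genes, and it is your inactive compound. Glycine's established ability to block terminal membrane rupture explains the result much more readily.

You could therefore conclude that glycine and β-alanine both protect against pyroptotic lysis, reducing release by about 75%, with glycine roughly four times as potent within the resolution of your dilution series. Propionate gives little protection over this range, consistent with the amino group mattering. Keep the claim to lysis, since cells that retain LDH can still have active caspase-1 and gasdermin pores and go on to die.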